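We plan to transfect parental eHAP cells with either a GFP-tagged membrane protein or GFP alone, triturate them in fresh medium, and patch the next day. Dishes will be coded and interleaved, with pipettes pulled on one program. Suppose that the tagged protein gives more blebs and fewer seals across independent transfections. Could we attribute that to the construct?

**Best answer:** The obvious concern is operator bias, but your coded, interleaved dishes address it.

You are also judging cells soon after dispersing them, when a response to handling can look like a phenotype. For that to swamp your comparison, the cells need a background susceptibility to the handling. The derivative BeHAPe has one, probably from an off-target mutation: fresh medium and shear make it bleb and seal poorly. That is why its users lift with Versene, use conditioned medium and 10 µm mesh, and keep bath time to about 30 minutes.

Your cells are parental eHAP, which don't show that blebbing. A reproducible difference from the identically treated GFP control would therefore support an effect of the construct under your conditions, though it wouldn't identify the mechanism. Keep the fresh medium and normal trituration, and compare the groups with each transfection as a replicate.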